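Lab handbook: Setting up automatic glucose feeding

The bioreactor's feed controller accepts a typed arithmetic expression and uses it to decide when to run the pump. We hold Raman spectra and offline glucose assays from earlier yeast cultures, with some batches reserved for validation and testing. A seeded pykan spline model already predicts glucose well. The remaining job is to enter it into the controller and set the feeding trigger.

Spectra that yield the same spline network every time can still yield very different converted expressions.

1. Convert about ten seeds, rerunning at least three, including the worst and your favourite, about six times. One success cannot establish stability.
2. Save each expression, because rerunning may never recover it.
3. On validation batches, calculate fidelity, the R² of the expression against the network's predictions, to expose bad copies. Check against assays too, since good copies can lose accuracy.
4. Set the trigger using the exact expression you checked, because a regenerated one could misfeed the culture.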